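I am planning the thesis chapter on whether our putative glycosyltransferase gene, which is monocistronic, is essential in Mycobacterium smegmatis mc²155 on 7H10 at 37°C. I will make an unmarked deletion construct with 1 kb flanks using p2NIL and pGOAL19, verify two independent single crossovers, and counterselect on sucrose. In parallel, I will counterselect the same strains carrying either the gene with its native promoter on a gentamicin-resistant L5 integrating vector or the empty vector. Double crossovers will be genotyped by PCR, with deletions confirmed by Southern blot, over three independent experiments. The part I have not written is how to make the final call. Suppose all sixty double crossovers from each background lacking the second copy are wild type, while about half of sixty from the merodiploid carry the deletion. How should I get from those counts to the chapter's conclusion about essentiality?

Your merodiploid counts do a lot of work. Getting deletions in about half shows that the construct can resolve either way, so a recombination bias is a poor explanation for their absence elsewhere. The empty vector excludes an effect of L5 integration itself. Polarity is unlikely with a monocistronic gene rescued from another site, and your genotyping keeps spontaneous sacB mutants out of the count.

Chance is no real concern either. If deletions were recovered equally well without the second copy, sixty wild types in a row would be like sixty heads from a fair coin. Zero out of sixty puts their frequency below about 5% at the usual confidence level. Some colonies may be siblings, but two single crossovers and three experiments protect you against one lucky lineage.

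Now think about what a deletion cell must do to become one of those sixty. It has to compete with wild-type cells during outgrowth, then form a colony on sucrose by the day you pick. A glycosyltransferase may well help build the envelope, and a mutant with a weakened envelope might grow slowly or fail under the osmotic load of sucrose while remaining viable on ordinary 7H10. The second copy would rescue those defects too, giving exactly your counts. Picking more colonies from the same plates is unlikely to settle that.

So the counts firmly show that the gene is needed for recovery through this procedure. I think essentiality is the likeliest explanation, but your claim concerns 7H10 without sucrose, and you will already have the strain needed to test it.

Take a confirmed deletion carrying the L5 copy and replace that vector with a differently marked L5 vector, either empty or carrying the gene. Plate on sucrose-free 7H10 at 37°C, selecting only for the incoming marker. Keep the plates for two to three weeks, and genotype colonies of every size from the empty-vector swap, since some may retain the gene. If the gene-bearing vector swaps readily and the empty one never yields a true null, conclude that the gene is essential under those conditions. If nulls grow, report it as dispensable and describe their defect.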